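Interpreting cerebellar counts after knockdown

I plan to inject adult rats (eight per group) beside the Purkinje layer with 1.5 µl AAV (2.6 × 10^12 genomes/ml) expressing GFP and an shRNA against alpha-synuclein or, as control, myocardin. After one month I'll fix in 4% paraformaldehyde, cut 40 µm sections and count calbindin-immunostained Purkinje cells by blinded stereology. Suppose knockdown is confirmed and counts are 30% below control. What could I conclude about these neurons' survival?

You could conclude that there are 30% fewer detectably calbindin-positive Purkinje cells, assuming the difference holds up against variation between rats. You could not yet conclude that those neurons died.

Calbindin expression depends on the cell's condition. Stressed Purkinje cells can lose much of it while remaining alive, and a month of knockdown is ample time for that to happen. A living cell below your staining threshold and a dead cell both drop out of the count, so reduced expression could explain some or all of the deficit. Blinding and stereology prevent biased counting but cannot separate these outcomes.

Count Purkinje cells in adjacent sections with a Nissl stain, identifying them by their large bodies and position, and sample the same transduced territory in both groups. Look also for GFP-positive, calbindin-negative Purkinje cells, which would be direct evidence of survivors that your count missed. A matching 30% Nissl deficit, with gaps in the layer and gliosis, would support cell loss. Normal Nissl counts would mean the cells survived with reduced calbindin.

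If cells really are lost, attributing that to alpha-synuclein takes one more step. The myocardin control accounts for injection, virus, GFP and general hairpin expression, but not for toxicity specific to your hairpin's sequence. Reproducing the loss with a second hairpin, or preventing it with shRNA-resistant alpha-synuclein, would support a requirement for the protein in survival.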